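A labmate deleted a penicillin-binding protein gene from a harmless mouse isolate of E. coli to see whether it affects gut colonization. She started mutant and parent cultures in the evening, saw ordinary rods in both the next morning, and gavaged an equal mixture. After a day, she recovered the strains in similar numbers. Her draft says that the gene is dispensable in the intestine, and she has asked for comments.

Calling the gene dispensable now could write off a large colonization defect. Both the microscopy and the competition used stationary cells, and some wall mutants are abnormal only while growing. For such a mutant, a barely visible disadvantage can become tens of fold when the dose is exponential. A day in the mouse does not guarantee exposure of the weakness, since cells may encounter bile in their starting state and divide only in protected sites.

I would ask for the following work, of which the second item matters most.

1. Measure length, width, and branching of both strains in both phases, using the inoculum medium. Steady gene expression would not show that the phenotype is steady.
2. Repeat the competition with a stationary pair and an exponential pair side by side. Pick harvest times from separate growth curves in case the mutant lags, and examine the cells actually given.
3. Give both groups the same viable dose with the same handling. Calibrate on plates, as misshapen cells may yield different counts per unit of optical density.
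4. For every animal, calculate CI = (mutant/parent recovered) / (mutant/parent plated from its inoculum). Test log(CI) directly between groups. The ratio of geometric means estimates the effect of phase.
5. Put the same inocula into broth to detect general growth or handling costs, and test survival after brief bile exposure in each phase.

If the groups differ, she should report a defect that depends on inoculum growth phase. If both are near one, the gene contributes little in this model at this time. Either is possible, because evidence for masking is narrow and early killing remains a hypothesis.

Meanwhile, the draft should give her CI as a 24-hour value from stationary-phase inocula and state that exponential-phase inocula were not tested.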